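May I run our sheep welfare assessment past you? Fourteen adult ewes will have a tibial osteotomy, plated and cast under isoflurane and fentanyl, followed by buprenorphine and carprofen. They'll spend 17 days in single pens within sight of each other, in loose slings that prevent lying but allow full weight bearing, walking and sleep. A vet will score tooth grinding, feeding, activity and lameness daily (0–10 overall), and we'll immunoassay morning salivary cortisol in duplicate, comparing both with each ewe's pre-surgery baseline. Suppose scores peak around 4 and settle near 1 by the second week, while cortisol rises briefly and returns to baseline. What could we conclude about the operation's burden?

The sling catches my eye, because sheep normally lie down for hours each day to rest and ruminate, and your baseline presumably precedes that restriction. Could it be driving your readings? If it caused substantial, continuing distress, I'd expect feeding and activity to stay poor or worsen as fatigue built up. Yet in your scenario, scores fall to about 1 and cortisol normalises while the ewes are still slung. Cortisol can adapt to a persistent stressor, so the clinical recovery is the stronger evidence.

Getting used to the sling could contribute to the early peak, and you can't separate that share. However, it would push the readings upwards, so removing it would only make the operation look milder.

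You could therefore conclude that, with this analgesia and aftercare, the operation imposes at most a moderate, short-lived burden on these measures, with little remaining by the second week. Report the peak of 4 as covering the whole procedure, including anaesthesia, cast and sling, since that is what the ewes experience.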